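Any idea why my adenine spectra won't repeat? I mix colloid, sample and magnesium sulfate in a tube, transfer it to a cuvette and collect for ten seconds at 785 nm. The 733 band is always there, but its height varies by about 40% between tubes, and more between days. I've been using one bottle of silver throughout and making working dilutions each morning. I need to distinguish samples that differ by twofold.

My best bet is inconsistent aggregation. Magnesium sulfate starts clusters growing immediately, and the signal rises and then falls as they coarsen and settle, so small differences in mixing and timing can easily give 40%.

I'd fix these in order:

- Standardize the aggregation. Try 450 µL of colloid and 50 µL of sample, wait two minutes, then add 25 µL of 0.1 M magnesium sulfate and vortex for five seconds. Follow one tube for fifteen minutes and use the flattest part of the curve as your fixed reading time. If there's no plateau, halve the salt.
- Control the starting materials. Invert the silver bottle before use, let it reach room temperature, and make dilutions in the same dilute buffer, since pH affects adenine binding. Use volumes of at least 20 µL.
- Check the measurement. Keep cuvette position and focus fixed, and read ethanol daily to track instrument drift. Use disposable cuvettes if blanks show 733, because silver deposits carry adenine over.

To find the source quickly, aggregate five tubes from one adenine dilution with identical timing, then remove, replace and reread one cuvette several times. Scatter between tubes points to preparation, while jumps on replacement point to positioning. If only days disagree, compare fresh dilutions with a frozen aliquot to separate dilution error from colloid drift.

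Next, run a twofold series, perhaps from 0.1 to 10 µM, and work where the response is steep. Near surface saturation, doubling the concentration barely changes the signal. Use baseline-corrected band areas, triplicate tubes and fresh standards each day. Getting the scatter down to 10 to 15% will comfortably resolve twofold differences in the linear range.

If it stays high, add a fixed amount of nitrogen-15-labeled adenine to each sample before it meets the silver. Its band sits slightly lower, so fit the overlapping pair and use their ratio, which cancels most variation in enhancement.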